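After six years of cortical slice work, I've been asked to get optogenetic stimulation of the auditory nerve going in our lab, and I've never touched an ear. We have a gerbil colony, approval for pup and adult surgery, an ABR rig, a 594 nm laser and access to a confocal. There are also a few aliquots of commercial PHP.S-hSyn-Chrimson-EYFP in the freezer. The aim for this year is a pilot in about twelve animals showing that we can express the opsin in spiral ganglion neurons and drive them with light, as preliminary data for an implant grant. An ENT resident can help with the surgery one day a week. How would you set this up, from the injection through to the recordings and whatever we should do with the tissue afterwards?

I'd inject pups, which generally transduce better than adults. Try your virus in three first, checking expression and neuron survival at four weeks before committing the rest. Allow six more for recordings and three as uninjected controls.

1. Practise with the resident on cadavers using dye, and time litters around their day.
2. At P6 to P8, slowly inject 1 to 1.5 µl into one cochlea through a glass pipette. Even 6 × 10^12 vg/ml may cost neurons, so dilute if counts fall. Use isoflurane, analgesia and warming.
3. At eight to twelve weeks, record acoustic ABRs, open the bulla and aim a 200 µm fibre through the round window towards the modiolus.
4. Average 500 to 1,000 pulses of 1 ms at 10 Hz, stepping from 1 to 30 mW measured at the tip. Then vary the rate.
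5. Despite hSyn, PHP.S can label most inner hair cells in pups, so confirm that responses survive local aminoglycoside deafening. They should be absent in uninjected animals. Virus can reach the opposite ear, making it a poor control.
6. Fix in 4% paraformaldehyde, decalcify in EDTA for about a week and cut 220 µm vibratome sections perpendicular to the modiolus. These show hair cell rows with their neurons, whereas mid-modiolar cryosections catch few hair cells. Stain for GFP, parvalbumin and calretinin (primaries 72 hours, secondaries 48), clear, then count density and percentage labelled per turn for both cell types.

If expression is poor, try PHP.B. Adult modiolar injection is more clinically relevant but less reliable. Ordinary Chrimson closes slowly, so expect poor following at high rates and propose f-Chrimson for the grant.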